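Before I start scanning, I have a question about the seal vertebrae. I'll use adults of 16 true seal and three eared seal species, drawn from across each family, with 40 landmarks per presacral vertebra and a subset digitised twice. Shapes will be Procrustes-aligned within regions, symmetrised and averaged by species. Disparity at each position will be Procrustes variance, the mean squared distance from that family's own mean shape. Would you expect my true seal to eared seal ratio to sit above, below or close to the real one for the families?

Procrustes variance responds to all scatter around the sample's own mean, including individual variation and digitising error. These add to both families' values, generally pulling their ratio towards one. Symmetrising and averaging reduce them, and they would need to rival between-species differences to dominate. The repeat digitisations will check the digitising part.

The larger issue appears by imagining that the families have identical disparity. A mean calculated from three species lies closer to those three than the real family mean does. With a divisor of n, expected variance is (n − 1)/n of the underlying value: 2/3 for eared seals and 15/16 for true seals. Equal disparity would therefore give a ratio of roughly 1.4. Allowing for the finite number of living species barely changes this. Because the same species supply every vertebra, the excess would recur along the column and resemble a consistent biological difference. Extra landmarks cannot remove it.

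Choosing species from across each family could offset some of this by favouring divergent forms. However, the three eared seals would need to be about 40% more dispersed than a random trio, which taxonomic spread alone is unlikely to guarantee.

The ratio should therefore sit above the real one, by roughly 40%, with wide uncertainty. Divide summed squared distances by n − 1, equivalent to multiplying the ratio by 0.71, and compare the eared seal value with those from repeated three-species subsets of true seals. Scanning more eared seal species would help most, since the correction leaves their estimate imprecise.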